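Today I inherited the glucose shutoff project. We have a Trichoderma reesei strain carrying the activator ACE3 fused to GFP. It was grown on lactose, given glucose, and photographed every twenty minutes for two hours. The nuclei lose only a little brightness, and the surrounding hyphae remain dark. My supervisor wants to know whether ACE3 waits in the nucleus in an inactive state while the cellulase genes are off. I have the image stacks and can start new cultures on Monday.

The usual approach would be to outline the nuclei, subtract background and read brightness as ACE3. Its flaw is that GFP can outlast the protein attached to it. Released GFP seems to leave nuclei poorly in this fungus, so waiting ACE3 and destroyed ACE3 could give me the same picture. Better bleach correction would not distinguish them. I need to separate the molecules by size.

First I will check that both tag orientations were tested in a deletion strain, since the wrong end can impair function. On Monday I will repeat the switch, freezing mycelium immediately after each image and extracting it cold with protease inhibitors.

The deciding experiment is an anti-GFP Western blot of those samples, at about 20 µg per lane. I must keep the whole range from the fusion to free GFP at about 27 kDa. My controls will be untagged mycelium, a stable fusion processed alongside to flag damage during extraction, and a very light load of a GFP-only strain. That strain also goes under the microscope, because the evidence for nuclear retention is thin and I want to see how free GFP distributes.

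Using unsaturated exposures, I will plot the full-length band normalized to loading. Beside it I will plot the intact fraction, meaning that band divided by all GFP-specific bands added together. A consistently high fraction lets me use brightness as a proxy. A falling fraction means abundance must come from the full-length band. Since the question concerns nuclei, I will also blot nuclear fractions.

Cellulase transcripts will show when the genes shut off. For turnover, I will try cycloheximide, beginning near 50 µM, and ask whether the band fades before the glow does.

For now, I can tell my supervisor only that nuclear GFP fluorescence persisted. The amount of intact ACE3 is undetermined and may have dropped.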